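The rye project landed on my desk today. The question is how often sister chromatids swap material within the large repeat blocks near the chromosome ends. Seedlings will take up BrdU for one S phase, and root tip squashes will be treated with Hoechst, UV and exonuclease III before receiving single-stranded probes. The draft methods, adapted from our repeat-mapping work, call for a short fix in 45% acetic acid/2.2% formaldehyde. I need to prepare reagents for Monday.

What could put a probe on the wrong chromatid, other than a swap? The fixative could. In mapping we heat-denature everything, so extra exposed DNA is harmless. Here the result depends on losing only the BrdU strand, and even brief contact with 45% acetic acid can yield signal independent of labeling. Presumably the acid breaks DNA and gives the exonuclease starting points on both strands, which could invent swaps or mask them.

Monday's fixative will therefore be 13% acetic acid/4% formaldehyde, applied for 4–5 minutes. Per milliliter, I need 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid in 620 µL of water. I must also avoid adding the customary drop of 45% acid when squashing.

The support for this mixture is bench experience in Drosophila testes, and walled cells may spread differently. My first batch will include BrdU-free roots given the whole treatment, wall softening included. Should they hybridize, I will try weaker acid. Scoring waits until those roots are blank and I can still distinguish the chromatids.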